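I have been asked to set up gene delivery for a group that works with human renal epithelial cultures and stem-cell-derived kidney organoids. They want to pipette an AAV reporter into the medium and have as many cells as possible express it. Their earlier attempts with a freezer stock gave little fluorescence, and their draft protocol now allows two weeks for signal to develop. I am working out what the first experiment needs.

I should begin with AAV6 and test it against other serotypes before accepting that longer schedule. The capsid can make the difference between a small minority of a renal monolayer and virtually all of it within three days. In organoids, it can separate barely visible signal from widespread fluorescence. An unsuitable capsid could therefore pass for slow expression or a diffusion barrier.

For a fair test, I need one reporter cassette in AAV6, AAV2 and perhaps AAV9, plus untransduced wells. I also need real cell counts from spare cultures. Multiplying each count by 100,000 genomes per cell and dividing by the titre in genomes per mL gives the millilitres to add.

I want monolayers beside the intact, suspended organoids, because a gap between capsids in flat culture cannot come from tissue depth. My readout will be imaging and live-cell flow cytometry at 72 hours, with confocal stacks to check the interiors.

This preference has little replication behind it, so our own pilot decides. I will recheck coverage and toxicity with the real cargo, and screen afresh if we move into animals.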